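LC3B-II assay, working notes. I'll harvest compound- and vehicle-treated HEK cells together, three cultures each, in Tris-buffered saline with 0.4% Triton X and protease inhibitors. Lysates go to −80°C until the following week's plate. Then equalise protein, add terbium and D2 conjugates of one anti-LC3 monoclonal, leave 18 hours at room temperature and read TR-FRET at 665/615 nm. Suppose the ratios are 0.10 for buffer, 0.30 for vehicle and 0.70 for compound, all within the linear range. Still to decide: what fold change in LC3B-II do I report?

Let's start with where the signal comes from. One monoclonal carries both labels, so we get FRET when separate LC3 molecules sit close together, as lipidated LC3B-II does. Soluble, monomeric LC3B-I contributes little.

Could freezing degrade the protein or disturb those clusters? A week at −80°C with protease inhibitors and a single thaw is mild handling. Both groups are also harvested, stored and incubated together, so any proportional loss cancels. To create this difference from nothing, storage would have to remove about two thirds of the vehicle signal while sparing the compound samples, and we have no reason to expect that.

Now we look at the 0.10 in buffer, which is background present in every well. Dividing 0.70 by 0.30 leaves it in and understates the change as 2.3-fold. Subtracting it gives us 0.60 for compound and 0.20 for vehicle.

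With protein equalised and the readings in the linear range, we report a 3.0-fold increase in LC3B-II over vehicle, measured as blank-corrected TR-FRET signal. This describes the amount present at harvest, which could reflect either faster formation or slower clearance.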